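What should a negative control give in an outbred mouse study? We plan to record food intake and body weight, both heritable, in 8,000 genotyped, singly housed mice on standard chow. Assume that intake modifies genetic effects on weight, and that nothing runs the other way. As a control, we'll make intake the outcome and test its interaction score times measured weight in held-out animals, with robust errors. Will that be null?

In your control, the multiplier is by assumption a consequence of the outcome. A predictor assembled from an outcome's consequences can match it without having any effect on it.

You've stipulated that weight contains g×intake, for some genetic value g. The control scan will tend to pick up those same variants, leaving approximately g²×intake in a term meant to predict intake. Expect a coefficient biased above zero, with significance depending on effect size and sample size. You might then infer two-way modification or discard a real finding. Robust errors don't touch this bias.

In both directions, put the exposure's polygenic score in the product. For the control, scan weight additively in the training mice, check the score's accuracy in the held-out ones, and multiply it by the interaction score. Leave measured weight and both intake scores in as main effects. Do the equivalent for your forward test, and correct for the pair. The control should then reject at about the nominal rate, but that expectation comes largely from simulations of far bigger, unrelated samples. Plant null and one-way interactions in your colony's genotypes, with and without exposure-dependent noise, to check false positives and power both ways.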